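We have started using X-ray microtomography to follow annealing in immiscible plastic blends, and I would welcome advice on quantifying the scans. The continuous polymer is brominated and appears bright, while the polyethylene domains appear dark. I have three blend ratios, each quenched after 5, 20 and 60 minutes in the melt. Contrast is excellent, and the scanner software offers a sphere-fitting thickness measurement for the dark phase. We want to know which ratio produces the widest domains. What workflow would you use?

Start by searching the polyethylene for bright subinclusions, particularly after the longest anneal. Merging domains can engulf drops of the continuous polymer, and one ratio may do so more than the others. Sphere fitting stops at every such drop, however good the contrast. For a round domain of width D with a central drop of width d, the biggest sphere measures (D − d)/2, which could reverse your ranking.

1. Segment the scans and take phase fractions now.
2. Label bright components through the whole volume. Working on separate slices would confuse connected ligaments with drops.
3. On a working copy, assign components fully embedded in polyethylene to the dark phase, recording how much volume moves. Examine those cut by the scan edge individually.
4. Run the thickness tool before and after this edit on all nine conditions, and compare the annealing curves.
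5. Check edge-to-edge widths manually in scans with and without drops, since the edit is justified mainly by geometry.

Rank the edited results, provided the domains fit inside the scanned volume.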